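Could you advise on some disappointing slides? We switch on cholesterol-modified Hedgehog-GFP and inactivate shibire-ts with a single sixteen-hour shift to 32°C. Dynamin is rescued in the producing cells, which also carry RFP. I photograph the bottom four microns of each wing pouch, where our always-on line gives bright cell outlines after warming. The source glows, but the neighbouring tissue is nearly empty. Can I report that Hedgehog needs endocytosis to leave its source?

Please look through the rest of the epithelium first. Your always-on line enters the block already loaded with Hedgehog, and its basal outlines may reflect that older protein or its greater dose. Hedgehog induced together with the block forms apically biased puncta without those outlines. A nearly empty base is therefore compatible with plenty of spread.

1. Most importantly, reimage from the lumen to the basal surface every 0.5 µm. Inspect XZ projections, especially apical and subapical levels, keeping peripodial signal separate.
2. Image always-on, unblocked and uninduced discs identically. Choose thresholds that leave almost no particles in the uninduced ones.
3. Measure shortest 3D distances to the RFP cells. Compare each disc's median, 90th percentile and fraction within the high-Patched stripe, roughly 8 µm wide.
4. Verify the block in orthogonal views. Puncta should lie along cortical phalloidin, and cytoplasmic Patched-positive ones should disappear. Fix promptly, since cooling can release the block.

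Evidence for the apical preference is qualitative, so check several discs. Report where the protein accumulates, because these images cannot establish its route.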